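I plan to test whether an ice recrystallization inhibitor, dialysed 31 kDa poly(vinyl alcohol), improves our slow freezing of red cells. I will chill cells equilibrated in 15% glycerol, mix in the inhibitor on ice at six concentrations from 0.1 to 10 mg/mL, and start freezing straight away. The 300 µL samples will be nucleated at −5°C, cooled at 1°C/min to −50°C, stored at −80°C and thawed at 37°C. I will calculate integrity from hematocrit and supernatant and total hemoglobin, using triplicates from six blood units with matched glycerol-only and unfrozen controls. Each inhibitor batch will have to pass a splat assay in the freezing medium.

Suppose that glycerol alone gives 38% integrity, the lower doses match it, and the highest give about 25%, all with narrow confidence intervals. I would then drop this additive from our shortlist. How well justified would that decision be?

At 38% integrity, the glycerol control leaves plenty of room for improvement, and enough surviving cells to show harm. Narrow intervals across six units would make a useful hidden benefit unlikely, and six doses over a hundredfold range make it unlikely that I stepped over a broad optimum.

Adding the inhibitor on ice and freezing immediately gives it almost no time to enter cells. That would be an unfair test of a small molecule that had to reach the cytoplasm. But a 31 kDa PVA is not expected to cross the red cell membrane even with a warm incubation. It acts on extracellular ice and is in place once mixed. Glycerol does need to enter, and I have already equilibrated the cells with it. I see no reason to add a preincubation.

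Could the material simply be inactive? Each batch will have passed a splat assay in this medium, so inactivation by glycerol or salt is a poor explanation. Dialysis makes small contaminants an unlikely cause of the loss at high doses. Nucleating every sample at −5°C also largely removes any difference PVA might make to supercooling.

The result would make physical sense. At 1°C/min, red cells spend a long time in concentrated salt, and inhibiting recrystallization does little about that injury. A 300 µL sample thawed at 37°C also passes quickly through the warm range where crystals grow fastest. PVA might look better with faster cooling or slower thawing, but I am choosing an additive for this protocol. At high concentrations it could promote damaging, pointed ice crystals or stress the membranes directly. I could not tell which from these numbers, and either would count against it.

As for the readout, PVA might alter cell packing slightly, but the hematocrit only corrects for supernatant volume. I would not expect a small error there to turn real protection into a thirteen-point loss.

With no gain at low doses and clear harm at high ones, from material shown to be active, I would be confident in the decision. I would drop this PVA from the shortlist for our slow freezing protocol without further experiments.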